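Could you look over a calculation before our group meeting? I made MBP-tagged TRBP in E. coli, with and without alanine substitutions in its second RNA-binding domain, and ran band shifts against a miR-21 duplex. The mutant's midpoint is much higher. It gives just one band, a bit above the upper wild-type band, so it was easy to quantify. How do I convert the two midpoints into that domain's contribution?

Hold off on converting them, because that high band may contain several TRBPs. Knocking out one domain can apparently promote multimers even as affinity falls.

First, run both proteins with your duplex through gel filtration below, around and above their midpoints, including RNA-only and protein-only controls. Blot for TRBP, and suspect multimers if the mass grows with concentration.

Then use RT ln[Kd(mutant)/Kd(wild type)] only if both complexes have the same stoichiometry. If they differ, show your group apparent Kd values with sizes, and propose a cross-check with confirmed monomeric single domains.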